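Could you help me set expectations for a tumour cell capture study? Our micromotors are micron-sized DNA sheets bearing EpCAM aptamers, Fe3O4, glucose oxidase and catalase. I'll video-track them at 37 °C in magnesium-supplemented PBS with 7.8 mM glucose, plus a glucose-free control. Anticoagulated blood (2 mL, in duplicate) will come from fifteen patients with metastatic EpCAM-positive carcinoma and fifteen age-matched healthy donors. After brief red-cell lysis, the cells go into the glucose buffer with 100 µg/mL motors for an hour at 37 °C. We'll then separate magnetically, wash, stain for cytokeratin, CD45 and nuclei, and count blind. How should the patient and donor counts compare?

I first ask what separates these groups besides tumour cells. Patients with metastatic cancer often have more neutrophils, including activated ones that stick to particles, so leukocyte carryover may not cancel against the donors. To create a false difference, though, those cells must also score as cytokeratin-positive and CD45-negative. An occasional CD45-dim granulocyte could do so, which matters for a count of one, but is unlikely to explain clearly positive samples with convincing morphology.

I also wonder whether motion in clean buffer represents capture from blood, where nucleases could damage DNA and a chelating anticoagulant could remove magnesium. Here the cells are transferred into the same magnesium-containing glucose buffer, leaving most plasma and anticoagulant behind. Any remaining loss should lower recovery without manufacturing a patient excess.

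I therefore expect higher counts in patients, with donors mostly at zero and occasionally one. As a rough expectation, positive patients will yield a few to tens of cells per 2 mL, while several may yield none, because circulating tumour cells are scarce and vary in EpCAM expression. Duplicates will be noisy at those numbers. That difference would support tumour cell capture, although crediting propulsion would require a capture comparison with inactive motors.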